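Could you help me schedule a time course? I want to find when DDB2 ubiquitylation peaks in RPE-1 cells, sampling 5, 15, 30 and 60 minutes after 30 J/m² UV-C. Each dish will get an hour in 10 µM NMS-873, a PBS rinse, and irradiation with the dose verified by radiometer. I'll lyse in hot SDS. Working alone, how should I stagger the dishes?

Lamp drift is the usual worry with staggered dishes, but your radiometer covers that. The interval I would question is the hour during which turnover is blocked and the stimulus has yet to arrive. Routine reactions keep drawing on a shared supply while less is returned to it, so a later surge in demand may go unmet.

For you, the supply is free ubiquitin and the surge follows UV. Your curve could come out low and flat, and you might conclude that DDB2 responds weakly, or choose a peak time that applies only to drugged cells.

Like a proteasome inhibitor, a p97 inhibitor given in advance can sharply reduce induced ubiquitylation, probably by draining that pool. DDB2 can still pile up at damage, so retention would be no reassurance. Experience varies between laboratories, which makes a direct check worthwhile.

Build the time course without inhibitor. Irradiate the 60, 30, 15 and 5 minute dishes at clock times 0, 5, 10 and 15 minutes, and lyse them at 60, 35, 25 and 20 respectively. Include a mock-irradiated dish, and use nuclease on the diluted lysates to recover chromatin-bound protein.

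In a second session, harvest at your peak and compare vehicle, pretreatment and drug added straight after UV, each with an unirradiated control. Express ubiquitin relative to recovered DDB2, then to unirradiated vehicle. Late addition hasn't been validated, so give it room in future schedules only if its signal exceeds vehicle's.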